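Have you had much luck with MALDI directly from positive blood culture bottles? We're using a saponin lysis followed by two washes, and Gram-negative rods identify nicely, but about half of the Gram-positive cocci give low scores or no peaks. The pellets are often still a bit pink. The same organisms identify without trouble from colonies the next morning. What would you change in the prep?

Add a formic acid extraction first, as Gram-positive walls release proteins poorly. The pink pellets suggest haemoglobin is also suppressing your signal.

1. Lyse 2 mL of broth to get more cells, scaling up the saponin.
2. Wash with water until the pellet is off-white, spinning at 13,000 g for two minutes.
3. Resuspend in 300 µL water, add 900 µL ethanol, spin, remove all liquid and air dry.
4. Mix with 20 µL of 70% formic acid, then 20 µL acetonitrile, halving both for tiny pellets.
5. Spin, spot 1 µL of supernatant in duplicate, dry and add matrix.

If pellets stay pink, try SDS lysis or a Sepsityper kit. For stubborn bottles, use growth from a four to six hour subculture, overlaid with formic acid on the target.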